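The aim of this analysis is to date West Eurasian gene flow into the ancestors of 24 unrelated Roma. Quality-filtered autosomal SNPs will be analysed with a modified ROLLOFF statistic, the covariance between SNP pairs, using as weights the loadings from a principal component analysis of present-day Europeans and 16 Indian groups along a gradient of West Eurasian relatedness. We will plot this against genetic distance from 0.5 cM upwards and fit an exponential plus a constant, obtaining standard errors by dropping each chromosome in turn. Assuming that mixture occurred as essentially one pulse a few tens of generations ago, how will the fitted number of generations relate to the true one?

Let's write the expected curve as an amplitude times exp(−nd), plus a constant, where n is generations and d is distance in Morgans.

Our weights come from living Europeans and Indians, who differ from the true ancestors. Does that mismatch reach n? The weights set how strongly each SNP pair reports ancestry, while recombination sets how quickly the association decays. Imperfect weights therefore shrink the amplitude and add noise. They would have to track ancestry very poorly to lose the signal, which is unlikely for an axis built along West Eurasian relatedness.

The Roma also differ from these references in having a strong founder event. With a correlation statistic, the resulting drift can make the normalising term vary with distance and bias the date. Using covariance avoids that term, and drift unrelated to the weights mostly adds noise.

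Background linkage disequilibrium shared with the references is largely gone by 0.5 cM, whereas mixture 30 generations ago decays over roughly 3 cM, so it should have little leverage.

Under the assumed single pulse, we expect the fitted number of generations to be approximately the true one, without substantial bias in either direction, and the chromosome jackknife should give a reasonable measure of its uncertainty.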